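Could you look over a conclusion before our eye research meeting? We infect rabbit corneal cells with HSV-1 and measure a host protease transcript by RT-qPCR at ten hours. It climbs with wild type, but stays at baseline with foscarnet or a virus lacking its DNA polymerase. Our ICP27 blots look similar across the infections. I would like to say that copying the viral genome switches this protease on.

That statement could credit genome copying with an effect of abundant viral expression. Each of your blocks also cuts total viral RNA sharply, and a similar ICP27 band cannot show that overall expression is equal.

Repeat the experiment with an established ICP4-deficient strain added. It stalls before DNA synthesis but accumulates immediate-early transcripts, so it can contain more viral RNA than your polymerase mutant.

Sequence every condition, including foscarnet. Spike equal masses of total RNA before removing rRNA, having confirmed that rRNA is stable, and compare (viral reads / spike-in reads) × 1,000,000. Avoid scaling by total reads, since these strains deplete host messages to different degrees.

Should the ICP4 strain raise your transcript, verify by qPCR that its genomes did not amplify and confirm the rise by northern blot. That would rule out a strict requirement despite both negative results, although replication might still contribute normally. Should it fail, your claim may be right, but call it unresolved unless a nonreplicating condition has as much viral RNA as an infection that induces.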